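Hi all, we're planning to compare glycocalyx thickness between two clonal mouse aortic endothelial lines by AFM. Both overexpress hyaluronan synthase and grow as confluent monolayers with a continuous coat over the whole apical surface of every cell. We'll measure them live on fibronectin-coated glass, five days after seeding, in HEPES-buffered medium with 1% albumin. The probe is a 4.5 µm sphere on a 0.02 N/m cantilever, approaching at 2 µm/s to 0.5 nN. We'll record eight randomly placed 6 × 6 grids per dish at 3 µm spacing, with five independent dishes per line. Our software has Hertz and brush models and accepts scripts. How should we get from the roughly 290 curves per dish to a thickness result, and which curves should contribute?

Let's start with what the probe feels. It compresses the coat and deforms the cell beneath at the same time, so a Hertz fit alone gives us a blended stiffness and no thickness. The brush model separates the two. We fit the cell body at high force, subtract its deformation, and fit the remaining force against separation to get a brush length.

Should we first sort curves into coated and bare? That would matter for a patchy coat, but ours covers every cell continuously. Keeping only curves with an obvious brush would discard thin regions and bias the result upward. Should we keep only those over nuclei? Thin margins can feel the glass, and junctions depart from the model's geometry, but selecting nuclei would change the question from the whole surface to one region of it. With a light load and a modulus fitted to each curve, we can reasonably judge those sites by their fits.

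The light load does raise another question, because the model assumes that the coat is nearly flattened in the range used to fit the cell. A thick hyaluronan coat might still be compressing at 0.5 nN, which would risk underestimating its length, perhaps unequally between lines. We can test that cheaply, since the fitted cell modulus should level off as the fitting window moves toward maximum force.

Then we need to decide what counts as a replicate. Each grid spans only 15 µm, so its 36 curves sample one or a few cells. The 288 curves describe one dish, and our sample size is five per line.

So we script the brush fit on every approach curve, with identical settings for both lines, confirming the modulus plateau on the first dish of each and raising the force for both if it is absent. Every curve contributes unless it fails preset technical criteria, such as no flat baseline, a disturbed approach or a failed fit. We take the median per grid, average the eight medians per dish, and report the difference between lines with a confidence interval based on the dishes. We can be fairly confident in that comparison, with the thickness itself reported as an effective brush length.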